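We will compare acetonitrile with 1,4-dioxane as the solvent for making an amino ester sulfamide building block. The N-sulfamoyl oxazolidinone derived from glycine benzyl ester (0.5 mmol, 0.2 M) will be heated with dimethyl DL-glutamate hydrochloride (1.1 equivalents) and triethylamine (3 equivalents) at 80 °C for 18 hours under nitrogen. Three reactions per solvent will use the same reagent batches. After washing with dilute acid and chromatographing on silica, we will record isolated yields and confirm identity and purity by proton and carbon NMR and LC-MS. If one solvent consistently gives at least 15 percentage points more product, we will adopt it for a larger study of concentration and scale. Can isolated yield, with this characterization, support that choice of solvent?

Isolated yield is a fair basis for choosing a solvent provided that the material weighed is the intended compound and that recovery does not favour one arm. The question is whether these particular substrates upset either condition.

Displacement of oxazolidinone from a sulfamoyl donor is straightforward with simple amines, but here both partners carry esters. Free dimethyl glutamate can cyclise to methyl pyroglutamate on heating, and with only 1.1 equivalents this could limit the yield. The product could also close to a cyclic sulfamide by losing methanol or benzyl alcohol, although that generally calls for a stronger base than triethylamine. Neither reaction would pass unnoticed as product, since both give different masses and ester signals. Symmetrical sulfamides formed by exchange would be equally distinguishable. If one solvent encourages these losses, that is a legitimate reason to reject it.

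The racemic glutamate might suggest a mixture that splits on silica. Glycine has no stereocentre, however, so the product is a single pair of enantiomers with identical chromatographic behaviour and spectra.

The hydrochloride may dissolve differently in the two solvents. Three equivalents of base are enough to release the amine with nearly two to spare, and any remaining solubility effect is part of the performance being compared. Both solvents can reach 80 °C, though acetonitrile will be close to reflux. The ranking could shift with concentration or scale, which the follow-up study will explore.

As for recovery, the product has no basic amine, so dilute acid should remove triethylamine and unreacted glutamate while leaving it in the organic phase. Residual dioxane, oxazolidinone or pyroglutamate could inflate the weight, but each is visible by proton NMR. With a molecular weight of about 402, the theoretical yield is roughly 200 mg, making 15 percentage points about 30 mg. That is far above weighing error, and so much organic contaminant would be conspicuous. Three reactions per solvent from common batches should show whether a gap that large exceeds the variation between columns.

I find nothing here likely to produce a false winner that the proposed characterization would miss. Isolated yield can support the choice of solvent, and I recommend running the comparison as written.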